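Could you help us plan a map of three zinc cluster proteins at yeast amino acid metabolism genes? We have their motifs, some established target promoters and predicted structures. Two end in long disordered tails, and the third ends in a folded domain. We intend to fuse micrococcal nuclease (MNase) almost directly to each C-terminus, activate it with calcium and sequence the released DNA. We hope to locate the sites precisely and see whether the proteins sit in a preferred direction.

Each fragment end in these data arises where a tethered nuclease touches accessible DNA. Its range depends on the position of the tagged terminus, any flexible protein sequence before it, and the linker. Your two tails will probably dominate that range, so a nearly direct fusion would tighten little. On the folded protein, it could prevent cutting entirely.

Start with a common linker of about 33 largely hydrophilic residues. Place eight vector-encoded residues and then 3×FLAG, with a few joining residues, ahead of MNase. The epitope provides most of the span.

Next, use your structures to choose the end closest to bound DNA. Zinc cluster domains are usually near the N-terminus, so consider tagging there. These recommendations rest on sparse yeast evidence, and comparing both ends will show whether they hold for you. Make short versions only as partners to long ones, and lengthen any expressed but silent fusion before doubting its binding.

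Stop digestion about 30 seconds after calcium addition and use that sample for both sites and direction. Select strong motif matches (p < 0.001), put them on the same strand, and average ends per base over 100 bp. Calculate counts × genome size / mapped fragments for each fusion and for free nuclear MNase, then subtract the control.

Look for enrichment of roughly an order of magnitude or more at established targets over random regions before comparing flanks. Cutting on one side indicates orientation. Cutting on both is inconclusive, and cuts inside your bipartite motifs may simply mark an exposed spacer.

A 20-minute sample is optional. Its extra, poor-motif peaks have disputed meaning and need independent confirmation, even after control subtraction. Search and align random sites in the same way, then compare DNA shape and proximity to strong sites to assess whether those peaks could be incidental cuts near real binding.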